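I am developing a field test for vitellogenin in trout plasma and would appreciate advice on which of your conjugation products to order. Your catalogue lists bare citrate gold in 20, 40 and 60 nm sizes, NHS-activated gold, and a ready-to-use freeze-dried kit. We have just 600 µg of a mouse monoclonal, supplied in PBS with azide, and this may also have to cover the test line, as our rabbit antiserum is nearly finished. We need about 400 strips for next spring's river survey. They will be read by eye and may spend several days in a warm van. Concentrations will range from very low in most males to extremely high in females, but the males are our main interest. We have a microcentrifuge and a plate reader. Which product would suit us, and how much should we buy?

I'd order 100 mL of the bare 40 nm citrate gold at OD 1, enough for optimisation and a repeat batch. It is easier to see than 20 nm and more stable than 60 nm.

Making 600 strips to allow for testing, I'd budget your antibody roughly as follows:

- Use 60 µg to screen pH 7 to 9 and find the minimum stabilising antibody loading, using a salt challenge in your plate reader.
- Allow 300 µg to coat 30 mL of gold, giving provisionally 5 µL at OD 10 per strip.
- Keep 120 µg for test lines at 0.5 mg/mL and 1 µL/cm on 4 mm strips, leaving 120 µg for trials and losses.

Desalt the conjugation portion into dilute buffer first. NHS gold is the fallback if the antibody aggregates bare gold, and requires azide removal. The kit is easiest, but usually costs more per strip.

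Before scaling up, check that the monoclonal pairs with itself. Vitellogenin is a dimer, so it may, but excess conjugate can cover both sites and hide weak positives. Other same-clone tests improve with more, so try 1 mL batches at 0.5, 1 and 2 times the minimum loading, each at OD 0.5 to 8 in 10 µL, with weakly positive plasma and blanks. If none works, you will need purified rabbit IgG or another antibody for capture.

Females and strongly induced males could overload the test and look negative, so run each plasma at two dilutions, such as 1:10 and 1:10,000. For the van, dry the conjugate with 5 to 10% trehalose, seal strips in foil with desiccant, and test some after two weeks at 45°C.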